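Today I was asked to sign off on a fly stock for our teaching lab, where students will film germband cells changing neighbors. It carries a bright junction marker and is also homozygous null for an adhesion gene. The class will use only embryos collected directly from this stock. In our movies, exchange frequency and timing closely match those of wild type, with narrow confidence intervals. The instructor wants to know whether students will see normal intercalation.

A normal-looking mutant can mislead when I use it to deny a protein any role, since adhesion may matter through differences between adjacent cells that loss everywhere never creates. That claim would need mosaics scored by cell position. Here, though, the students' embryos will lack the protein in every cell, exactly like the ones we filmed. No mutant cell will ever touch a wild-type one, so the ordinary comparison answers the question. I will send the instructor the frequencies and timings with their intervals and approve the stock.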